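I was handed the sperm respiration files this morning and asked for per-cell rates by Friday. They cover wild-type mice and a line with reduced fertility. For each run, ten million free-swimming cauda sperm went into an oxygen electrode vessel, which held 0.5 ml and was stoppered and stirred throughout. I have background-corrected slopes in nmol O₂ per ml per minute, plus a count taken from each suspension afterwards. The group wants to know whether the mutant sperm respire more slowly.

First I need to know which cells produced the slope. With swimmers in a Seahorse XFp, only 2 µl of a 200 µl well gets measured, and dividing by the entire population would leave me about 100-fold low.

Here, though, the whole suspension was closed off and stirred. Every sperm drew on the oxygen that the electrode monitored, so the total count is the right denominator.

I'll multiply each rate of decline by 0.5 ml, divide by the total sperm counted for that vessel, and compare genotypes using one value per mouse.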